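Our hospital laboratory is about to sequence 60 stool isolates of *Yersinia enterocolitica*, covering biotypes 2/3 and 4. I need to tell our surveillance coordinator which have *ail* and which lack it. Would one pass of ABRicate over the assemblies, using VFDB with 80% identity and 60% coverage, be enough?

It would not be enough for the negatives. On at least one VFDB release, those settings miss *ail* wholesale in your biotypes, while other virulence hits make the results look healthy. Run Bakta 1.10.1 on the assemblies and extract *ail* from the annotations, which does recover the lost carriers. Trust ABRicate alone only once your unmodified pipeline finds the gene in independently confirmed *Y. enterocolitica* carriers of each lineage you hold, and not in a non-carrier. Until then, send your coordinator the calls from Bakta.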